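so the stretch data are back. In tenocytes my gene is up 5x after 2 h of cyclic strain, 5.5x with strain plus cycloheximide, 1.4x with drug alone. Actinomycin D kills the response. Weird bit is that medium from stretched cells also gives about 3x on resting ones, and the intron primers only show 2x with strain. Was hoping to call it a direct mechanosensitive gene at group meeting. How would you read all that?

I'd call it stretch-induced, but hold off on "direct". Even with no need for new protein, stretch could still release a ready-made factor. Your medium transfer points that way.

- My best bet is that a released signal drives much of the response, with TGF-beta, ATP and prostaglandin E2 the main candidates. Try stretch and medium transfer with 10 µM SB431542, a few units/ml apyrase or 10 µM indomethacin, present in the donors too. Losing both responses implicates that signal. Include medium from unstretched cells on the same membranes, since the medium change alone can induce genes.
- Cycloheximide resistance at 2 h alone doesn't establish a primary response. The drug prevents feedback shutoff, so mRNA may catch up after early inhibition, even when drug alone does little. Confirm the block and repeat all four conditions when the mRNA first rises, perhaps at 1 h. Losing over about 20% of the induction there suggests it partly needs new protein.
- The intron signal supports increased transcription, and 2x may just mean that it peaked before 2 h. Measure pre-mRNA and mRNA at 15, 30, 60 and 120 minutes, with no-RT controls.
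- If pre-mRNA never gets much above 2x, stabilisation may supply the rest. Actinomycin D killing the response doesn't exclude that, so compare decay rates with and without strain.

Do the time course first, with conditioned medium alongside. Faster induction by strain that survives blocking the medium's activity would support a direct component. If no inhibitor works, heat and size fractionate the medium to narrow the search.

For group meeting, say "Strain induces transcription, probably partly through a released factor. Induction is cycloheximide-resistant at 2 h, with earlier times still to test."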